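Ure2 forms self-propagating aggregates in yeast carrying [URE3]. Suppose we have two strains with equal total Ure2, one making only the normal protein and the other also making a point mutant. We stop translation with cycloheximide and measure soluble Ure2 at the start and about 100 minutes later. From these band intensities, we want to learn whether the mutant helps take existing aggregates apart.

Without synthesis, and neglecting degradation, soluble protein S follows dS/dt = release − k × ends × S, where k describes capture at aggregate ends. Integrating gives

R = S(after)/S(before) = 1 + (released − captured)/S(before).

When capture dominates, R falls below 1, so extra release may merely lift it to 1. The reference is therefore the measured wild-type R. Reduced capture also raises R, so run a parallel chase with 3 mM guanidine hydrochloride to inhibit Hsp104. Infer enhanced release if the mutant's R significantly exceeds wild type's and guanidine restores the decline. This reasoning comes from Sup35, so establish Ure2's own baseline and guanidine response.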